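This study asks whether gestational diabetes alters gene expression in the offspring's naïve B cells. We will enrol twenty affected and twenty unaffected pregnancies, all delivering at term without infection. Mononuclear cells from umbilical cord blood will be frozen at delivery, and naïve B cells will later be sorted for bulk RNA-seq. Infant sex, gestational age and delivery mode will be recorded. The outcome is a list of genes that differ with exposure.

Rationale. In adult blood, the IgD+ CD27− gate can admit memory cells, and their share may vary with disease. A difference in cell mixture can then look like a change within naïve cells. Restaining for the same markers cannot settle the matter, so adult comparisons warrant counting receptor mutations in each donor's fraction.

Our material is cord blood from uninfected newborns, which contains very few memory B cells. Neither group has an appreciable memory pool to enter the gate. We will therefore use the conventional sort and analysis.

Steps.

1. We will thaw and process samples in batches that contain both groups, with staff blinded to exposure.
2. We will stain for viability, CD19, IgD, IgM, CD27 and CD38. We will collect live, single CD19+ IgD+ CD27− cells, using a consistent boundary to exclude the CD38-high transitional cells that are common at birth.
3. We will record yields and rerun a small aliquot to confirm that the instrument collected the intended events.
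4. We will prepare libraries from equal cell numbers and apply quality thresholds fixed before unblinding.
5. We will model gene counts against exposure, adjusting for sex, gestational age, delivery mode and batch.
6. We will report effect sizes and genes passing a 5% false discovery rate, together with the full marker definitions.

We will not add CD20, CD21 or CD24 gates. Those refinements have been evaluated only computationally and are reserved for demonstrated contamination. Here they would discard scarce cells for no expected benefit. The model likewise needs no term for memory content.

Scope. Findings on naïve gate purity are mixed across laboratories. Anyone extending this plan to older children or adults should check that their own sorted fractions carry essentially unmutated IgM/IgD receptors before interpreting group differences.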